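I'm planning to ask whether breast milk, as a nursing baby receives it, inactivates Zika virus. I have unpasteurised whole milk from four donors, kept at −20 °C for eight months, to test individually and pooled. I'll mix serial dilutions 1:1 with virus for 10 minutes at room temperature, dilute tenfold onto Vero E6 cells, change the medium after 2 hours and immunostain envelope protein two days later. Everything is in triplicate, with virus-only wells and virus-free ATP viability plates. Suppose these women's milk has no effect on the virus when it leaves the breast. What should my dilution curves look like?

They'll probably show strong inhibition in concentrated milk, fading with dilution, even though the milk did nothing when fresh.

Inactive milk ought to give a flat line at the virus-only level, but I keep coming back to those eight months at −20 °C. Your milk is unpasteurised, so its lipases are intact, and they keep working slowly at that temperature. Freezing also damages the fat globules, exposing their triglyceride. With roughly 35 grams of fat per litre, even a few percent hydrolysis gives millimolar free fatty acids, along with monoglycerides. That's enough to disrupt an envelope like Zika's within minutes.

Would your controls reveal it? I don't think so. The virus meets the milk before the tenfold dilution, so it can be destroyed while the cells stay healthy. The donors may differ in potency, but all four samples and the pool share the storage history.

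I'd test milk within an hour or so of expression, alongside aliquots frozen at −80 °C and −20 °C, and measure free fatty acids in each.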